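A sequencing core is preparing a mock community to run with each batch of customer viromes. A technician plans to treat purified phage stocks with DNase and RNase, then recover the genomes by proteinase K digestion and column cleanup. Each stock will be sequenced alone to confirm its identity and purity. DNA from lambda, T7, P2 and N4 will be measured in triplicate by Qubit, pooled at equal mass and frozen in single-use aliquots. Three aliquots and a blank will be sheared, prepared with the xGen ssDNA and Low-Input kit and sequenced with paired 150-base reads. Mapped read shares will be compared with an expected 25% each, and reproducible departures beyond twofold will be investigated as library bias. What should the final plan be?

Equal mass is the right basis for expecting equal read shares. These genomes range from roughly 34 to 70 kilobases, but after shearing, equal masses supply about equal numbers of fragments to the library reactions. All four are linear, double-stranded DNA of moderate GC content, so Qubit should respond similarly to each, and the kit's denaturation step should make them comparably available for adapter attachment.

Residual host DNA could inflate a stock's measured concentration and depress its apparent share. Nuclease treatment should remove most of it, however, and sequencing each stock alone would expose what remains, along with any unexpected phage. Surviving DNase is unlikely to matter after proteinase K and column cleanup. Cohesive ends and terminal repeats occupy too little of these genomes to shift the totals appreciably, and the phages are distinct enough for paired 150-base reads to map with little ambiguity.

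Sequencing depth is also unlikely to be a constraint. Even if customer libraries took nearly all of a run, ten thousand mock read pairs would estimate each share to within about one percentage point. Very low input with heavy amplification could distort the proportions, but that is the library bias the control is meant to reveal. Ordinary pipetting and quantification errors should fall well inside twofold, while single-use aliquots limit drift between batches. The mock cannot report on virion extraction or the recovery of single-stranded genomes, but neither is needed for the stated comparison among four purified DNAs.

The core should proceed as written, sequencing the three aliquots and blank against an expectation of 25% per phage and investigating reproducible departures beyond twofold.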